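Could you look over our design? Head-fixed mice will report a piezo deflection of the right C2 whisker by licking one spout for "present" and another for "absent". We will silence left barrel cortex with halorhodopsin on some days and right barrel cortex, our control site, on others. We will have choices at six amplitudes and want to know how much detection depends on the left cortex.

Test your control site first. Silencing opposite the whisker pushes mice toward "absent", while same-side silencing pushes them toward "present", even without a deflection. Comparing left with right therefore exaggerates the deficit.

Results differ between labs, so check your animals: compare each site with interleaved laser-off trials, including zero and near-threshold amplitudes. Keep the right cortex as a control only if recorded suppression leaves "present" reports and false alarms unchanged, with narrow confidence intervals. If they move, silence both cortices together, which largely cancels the bias, and check for that cancellation before claiming lost sensation.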